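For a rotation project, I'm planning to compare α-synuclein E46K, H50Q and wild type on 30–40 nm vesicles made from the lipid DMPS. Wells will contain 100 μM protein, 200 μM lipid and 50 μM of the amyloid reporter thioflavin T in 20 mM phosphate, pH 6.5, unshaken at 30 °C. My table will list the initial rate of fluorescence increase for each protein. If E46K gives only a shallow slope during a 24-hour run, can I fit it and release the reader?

Yes, you can. Run length becomes a problem in this system when the aim is to rank eventual signals or to declare that a variant never aggregates. On DMPS, H50Q starts low and reaches about 30 times the wild-type signal by 100 hours, and E46K goes from below wild type at that point to roughly 50 or more times above it at 400 hours. Questions about those outcomes need a 400-hour plate.

Your table lists initial rates. Those are set by the beginning of each trace, and a surge days afterward cannot alter them, whatever triggers it. A shallow early slope for E46K is a valid answer to the question you are asking.

Use your usual replicates and blanks. Leave out the readings taken while the plate warms up, choose the early linear region by the same rule for all three proteins and fit a straight line to each well. Report the mean slope and its spread in fluorescence units per hour, along with the fitting window. Then hand over the reader at 24 hours.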